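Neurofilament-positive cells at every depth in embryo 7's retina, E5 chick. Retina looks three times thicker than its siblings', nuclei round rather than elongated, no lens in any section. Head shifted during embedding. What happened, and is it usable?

You almost certainly cut that eye tangentially. When the head shifted, the blade ended up grazing the wall of the eye instead of passing through its center. That makes the retina look thicker, cuts its elongated nuclei into round profiles and misses the lens. It also spreads the thin ganglion cell layer across the section. Some labeling at every depth is normal at E5 even in a well-oriented section, since precursors of all retinal neuron classes transiently express neurofilament-M.

To confirm, follow the serial sections in DAPI. A grazing series begins with a patch of pigment epithelium, becomes a solid disc of retina, then opens into a ring whose wall thins as the vitreous appears. Check the other eye too, since a tilted head usually gives two very different profiles, and one may be close to the plane you wanted.

A real malformation is much less likely. I'd consider it only if the eye looked small or odd at dissection, or if a complete series through it shows no lens and a retina that stays thick even at the eye's widest point.

These sections show that the stain worked, but they aren't usable for thickness, layer position or counts against the siblings. Normalizing to DAPI won't rescue them, because the cut samples the layers unevenly. You can keep the embryo if either eye has sections from the matching retinal region with elongated nuclei, a thin, single layer of pigment epithelium and a distinct vitreal surface.

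If there is tissue left in the block, remount it at a corrected angle and check test sections until you get the lens and optic nerve head in or near the same plane. Otherwise, exclude embryo 7 and record the reason as section orientation.

Next time, let each head sit in OCT for 15 to 30 minutes if you are cryosectioning, then orient it in a shallow layer and freeze that before topping up. If heads still drift, set them in gelatin and sucrose first, using the pigmented eyes to level them.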